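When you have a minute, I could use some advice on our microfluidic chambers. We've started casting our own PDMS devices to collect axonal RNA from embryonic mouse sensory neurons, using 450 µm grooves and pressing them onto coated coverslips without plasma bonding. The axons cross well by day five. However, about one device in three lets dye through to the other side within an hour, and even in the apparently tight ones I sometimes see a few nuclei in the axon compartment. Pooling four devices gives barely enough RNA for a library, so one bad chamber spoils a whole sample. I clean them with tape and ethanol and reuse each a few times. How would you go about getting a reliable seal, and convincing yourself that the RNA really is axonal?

I'd stop reusing devices and plasma bond fresh ones, since residue and wear probably cause the leaks. Treat PDMS and clean glass for 30 to 60 seconds, join immediately, then coat through the channels. Without plasma, press fresh PDMS onto coated coverslips that are rinsed and completely dry.

Dye test every device with the axon side fuller, and screen with live Hoechst before pooling. Nuclei in tight devices are probably migrating glia, so add 10 µM FUdR with uridine, or try 900 µm grooves.

Keep the soma side fuller during lysis, work quickly, and check that the somata remain intact. Lyse devices separately and pool only those passing qPCR: Actb should be present, with Neat1 or Malat1 strongly depleted against somata, and Sox10 absent. A low-input library kit should let you pool fewer.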